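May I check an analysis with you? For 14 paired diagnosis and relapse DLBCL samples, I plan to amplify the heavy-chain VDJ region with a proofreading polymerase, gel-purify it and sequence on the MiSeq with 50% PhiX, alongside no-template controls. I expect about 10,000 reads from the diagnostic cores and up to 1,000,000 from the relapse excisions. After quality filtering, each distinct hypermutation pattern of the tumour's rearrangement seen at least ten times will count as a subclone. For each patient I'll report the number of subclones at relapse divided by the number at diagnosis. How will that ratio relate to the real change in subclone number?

I'll imagine being one VDJ molecule from the dominant tumour clone. I am copied through dozens of cycles, and occasionally a descendant acquires a substitution despite proofreading. After the gel, my descendants are copied again on the flow cell and read, with further mistakes. PhiX and quality filtering reduce miscalls, but a polymerase error reads as a perfectly good base, and no-template controls cannot reveal it. Some of my descendants now look like new hypermutation patterns.

Whether they count depends on which sample I came from. Ten reads is 0.1% of a diagnostic library but only 0.001% of a million-read relapse library. If a particular substitution arises in roughly one read in 10,000, it appears about once at diagnosis and is discarded, but about 100 times at relapse and becomes a subclone. A region of roughly 300 bases offers 900 possible single substitutions, so even a uniform tumour could yield hundreds of false subclones at relapse and only a few at diagnosis.

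If I instead belong to a real subclone at 0.02%, I contribute about two reads at diagnosis and 200 at relapse, so I seem newly arisen without having changed. I may also never reach the tube, since a core samples less territory than an excision. That pushes in the same direction, although I expect the hundredfold depth difference to matter more.

I therefore expect the ratio to overstate the real change substantially, plausibly tenfold or more in the most unequal pairs, and to show apparent diversification even where diversity stayed constant or fell. I would subsample each pair repeatedly to the same filtered tumour read count, collapse likely errors, and apply a common frequency cutoff above the error floor measured with a cloned VDJ template. I would also match amplifiable DNA input, ideally using molecular barcodes, and report the ratio only for subclones above that shared detection limit.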